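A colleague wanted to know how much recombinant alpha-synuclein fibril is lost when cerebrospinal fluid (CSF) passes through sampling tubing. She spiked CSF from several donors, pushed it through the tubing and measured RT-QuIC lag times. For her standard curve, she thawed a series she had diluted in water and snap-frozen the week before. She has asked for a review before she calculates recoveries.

Those standards could exaggerate the loss. Freezing fibrils in water can markedly shorten lags, especially in weak dilutions, and repeated cycles shorten them further. Fibrils in CSF show no obvious change. The evidence comes from one laboratory, so compare fresh and frozen series yourself.

Recalibrate by diluting a single-use concentrated aliquot into seed-negative CSF. Because CSF speeds seeding in some assays and inhibits it in others, also run one dose, without tubing, in each donor's CSF and in water. Report recoveries compared across donors as approximate.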